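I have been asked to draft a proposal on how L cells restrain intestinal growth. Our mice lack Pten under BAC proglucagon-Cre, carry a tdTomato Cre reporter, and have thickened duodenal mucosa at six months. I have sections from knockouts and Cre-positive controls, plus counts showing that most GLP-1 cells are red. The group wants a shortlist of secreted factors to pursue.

A shortlist written today could target the wrong cell. This driver also labels hormone-negative villus mesenchyme, which appears postnatally and can apparently drive overgrowth after tumour suppressor loss. I will first stain both genotypes for GLP-1, vimentin and α-smooth muscle actin, counting lamina propria as carefully as epithelium. Red, GLP-1-negative spindle cells in the cores with either mesenchymal marker count as stroma. If they are present, I will test Pten expression and deletion in separated fractions. If both compartments express it, the shortlist waits until an epithelium-restricted knockout reproduces the thickening.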